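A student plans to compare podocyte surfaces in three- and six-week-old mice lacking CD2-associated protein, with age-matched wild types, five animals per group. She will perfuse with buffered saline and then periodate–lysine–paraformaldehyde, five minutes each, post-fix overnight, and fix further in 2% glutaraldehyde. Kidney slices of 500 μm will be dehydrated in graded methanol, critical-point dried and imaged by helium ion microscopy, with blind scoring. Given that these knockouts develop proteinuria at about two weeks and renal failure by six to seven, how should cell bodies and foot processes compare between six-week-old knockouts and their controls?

Consider what a podocyte goes through in her preparation. During five minutes of saline it loses its blood supply and begins to run short of oxygen, but that is little time for the extensive cytoskeletal remodelling needed to efface foot processes. Fixative then arrives through the capillaries directly beneath it. After the overnight fixation and glutaraldehyde, it is cross-linked and can no longer respond. A cell in a scarred glomerulus may receive fixative later, which could add a few blebs, but would not undo weeks of disease.

Methanol then extracts some lipid, and drying shrinks the cell. Could this open holes in its surface that look like knockout damage? Small pits and cracks are possible, but wild-type cells undergo the same treatment, and critical-point drying avoids most surface-tension damage. To mislead her, processing would have to damage knockouts selectively and on a scale rivalling advanced disease. That is unlikely. Holes concentrated in knockouts and increasing from three to six weeks would indicate abnormal cells, even if drying enlarged them.

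You should therefore expect a clear difference at six weeks. Controls should have rounded, fairly smooth cell bodies, distinct major processes and fine, regularly interdigitating foot processes separated by slits. Knockouts should have flattened or distorted cell bodies, probably with blebs, microprojections and some holes, and widely effaced foot processes forming broad sheets with few recognisable slits. Severity will vary among glomeruli, but should exceed that at three weeks. Her plan is suitable for showing this.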